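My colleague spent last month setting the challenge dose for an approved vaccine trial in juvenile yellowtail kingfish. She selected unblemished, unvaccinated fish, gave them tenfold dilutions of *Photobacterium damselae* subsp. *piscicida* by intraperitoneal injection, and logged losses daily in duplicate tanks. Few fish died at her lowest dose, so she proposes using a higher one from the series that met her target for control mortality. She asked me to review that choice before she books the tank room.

Her choice is sound. Raising the dose tends to fail when intact kingfish receive only a brief bath, because the bacterium appears to pass poorly through skin and mucus. That situation calls for a small tail cut under anesthesia before immersion. Her needle has already carried the bacteria past the barrier, however, and mortality after injection does follow dose. A cut would injure the fish for no benefit. I told her to keep the dose giving roughly 60–80% control mortality, confirm it by plate count, and inject both groups identically.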